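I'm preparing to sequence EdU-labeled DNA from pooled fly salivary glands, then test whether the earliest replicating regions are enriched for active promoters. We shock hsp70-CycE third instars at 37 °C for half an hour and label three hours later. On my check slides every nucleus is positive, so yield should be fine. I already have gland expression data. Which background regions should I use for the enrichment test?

Match backgrounds for mappability and GC content, but redo the collection first. Your fully labeled nuclei are probably at mixed stages, so pooling blends initiation regions with DNA copied later. Entry straggles after 37 °C, likely because blocked transcription restarts unevenly.

Heat for 30 minutes at 35 °C instead, using larvae on the verge of pupation to minimize natural replication. Harvest after 70–90 minutes of room-temperature recovery. This advice rests on qualitative cytology, so before sequencing, check that slides from your stock show labeled puffs and unlabeled compact bands.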